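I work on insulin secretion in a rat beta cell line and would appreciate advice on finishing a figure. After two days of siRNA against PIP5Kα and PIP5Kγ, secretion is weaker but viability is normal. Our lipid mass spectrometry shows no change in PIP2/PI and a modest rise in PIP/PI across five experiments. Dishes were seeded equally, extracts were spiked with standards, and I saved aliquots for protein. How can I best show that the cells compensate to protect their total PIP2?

You first need evidence that PIP2 was protected. Silencing both kinases can reduce PI even in healthy cells, and the fold change in PIP2/PI is the fold change in PIP2 per cell divided by that in PI per cell. If both dropped to 0.75, the ratio would read 1.0, while unchanged PIP would read 1.33. Agreement between experiments cannot reveal this, and spiked standards correct only for recovery. Evidence for the PI decrease is limited, so test your own line.

1. Return to the peak areas and divide PI by its standard alone. Compare knockdown with control within each experiment, using protein to help separate fewer cells from less PI per cell. If the confidence interval rules out a shift large enough to change your claim, keep the more precise PI ratios.

2. If it does not, report each lipid against its standard and protein, and stop describing the PI ratios as amounts.

3. Find out what those values can resolve. With CV as the coefficient of variation among controls and d as the fractional change, 80% power takes about 16 × (CV/d)² replicates per group. A CV of 0.25 and a 20% loss would require 25. If your five experiments leave such a loss open, write that the effect on PIP2 is undetermined.

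4. In that event, move to a pan-PIP5K inhibitor for about 30 minutes, which gives PI less time to change. Titrate in your cells, because you may need micromolar doses, a thousand or more times those effective on purified enzyme. Recheck PI at each dose, especially near the solubility limit. Falling PIP2 and rising PIP over stable PI would support a PIP5K contribution. Confirm with a second compound, remembering that related compounds can share off-target effects.

5. If PIP2 abundance does prove to be maintained after knockdown, blot the remaining isoform and the residual targets to investigate compensation.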